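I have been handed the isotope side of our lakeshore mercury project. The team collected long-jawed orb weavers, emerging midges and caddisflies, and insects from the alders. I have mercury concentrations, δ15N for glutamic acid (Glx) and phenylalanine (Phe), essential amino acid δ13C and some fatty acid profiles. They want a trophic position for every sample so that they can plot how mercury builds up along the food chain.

Above all, I must give the spiders' own feeding step a separate term. Writing G for δ15N_Glx − δ15N_Phe, I will calculate:

Spider TP = 2 + (G − β_mix − 1.89) / 7.64

Spiders seem to increase G by only some 1.9‰, against 7.6‰ for a normal transfer. The conventional formula would slide them about 0.75 to the left on our plot while leaving the insects in place, distorting the mercury slope. I can't simply divide by 1.9, because that would inflate all the normal transfers below them.

Next I need f, each spider's fraction of algal rather than C3 plant protein, which I'll get from the essential amino acid carbon. That gives β_mix = 3.4 × f − 8.4 × (1 − f). The fatty acids should show whether the midges and caddisflies really grew on algae. Whatever came from dead leaves goes down as terrestrial.

The insects get their own f and TP = 1 + (G − β_mix) / 7.64. Anchoring them at 2 is tempting, but I would be deleting any true omnivory or microbial links.

Can I trust 1.89 here? The feeding evidence is sparse and doesn't cover web builders. I'll sort samples into algal, living plant and litter channels, then subtract the lowest prey's G from the spiders' G in each. That only gives a noisy ceiling, since consumers in between contribute too, but a ceiling much lower than 7.6‰ would tell against the conventional value.

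For intervals, I'll simulate errors in f and the measurements together with standard deviations of 1.39‰ for the spider increment, 0.6‰ for the normal increment, and 0.9‰ and 1.6‰ for the algal and plant baselines.

Finally, I'll look for a spacing of about one level between spiders and their diet-weighted prey. I must warn the team that spiders eating spiders will be undercounted, and that this constant isn't for other predators or bulk δ15N.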